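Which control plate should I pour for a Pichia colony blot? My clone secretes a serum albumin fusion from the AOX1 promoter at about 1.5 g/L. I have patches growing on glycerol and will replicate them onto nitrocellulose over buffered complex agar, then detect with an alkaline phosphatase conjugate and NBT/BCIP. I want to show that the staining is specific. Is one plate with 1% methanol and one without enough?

Best answer: Add an empty-vector strain to both plates and make that your negative control. A clone this productive can stain as darkly without methanol as with 1%. Probably, leaving glycerol partly derepresses AOX1, and hours of accumulated protein saturate the stain. The evidence is thin, so check your clone, incubating the methanol-free plate separately to exclude vapor. Dark clone patches beside pale empty-vector patches support specific staining, even if both plates look alike. For a visible dose response, use a weak secretor, which should darken over roughly 0.05–0.2% methanol.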